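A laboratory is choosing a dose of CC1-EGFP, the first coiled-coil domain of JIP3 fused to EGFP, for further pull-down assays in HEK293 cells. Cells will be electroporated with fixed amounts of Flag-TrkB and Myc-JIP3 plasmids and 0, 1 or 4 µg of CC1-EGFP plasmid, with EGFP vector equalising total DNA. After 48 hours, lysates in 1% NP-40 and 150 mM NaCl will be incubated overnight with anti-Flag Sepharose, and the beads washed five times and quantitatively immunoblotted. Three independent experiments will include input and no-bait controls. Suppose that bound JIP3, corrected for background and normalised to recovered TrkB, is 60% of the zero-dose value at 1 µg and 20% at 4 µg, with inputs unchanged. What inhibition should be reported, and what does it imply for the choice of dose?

The arithmetic gives me 40% inhibition at 1 µg and 80% at 4 µg, so I want to see whether anything makes those figures misleading.

Could the extra plasmid exhaust the cells' expression capacity? Total DNA is balanced with EGFP vector, and the inputs are unchanged, so reduced JIP3 supply cannot explain a fivefold drop. Variation in bead capture is handled by normalising to recovered TrkB, and nonspecific binding has been subtracted.

Then I think about timing. Lysis dilutes the cell contents by very roughly ten- to a hundredfold, and an overnight incubation is long enough for many complexes to dissociate and re-form. Some competition could therefore happen in the tube, and five washes will lose some bound JIP3. Those losses should be proportionally similar across doses, though. Exchange in the lysate would matter if I were claiming 80% disruption inside living cells, but the dose is being chosen for more pull-downs under these same conditions.

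Is the response saturating? With simple competition and expression proportional to plasmid, 60% remaining at 1 µg implies half-inhibition near 1.5 µg and predicts about 27% remaining at 4 µg. That rough estimate is close to the observed 20%, so I have no need to invoke a plateau or a large population of cells that missed the competitor. Plasmids electroporated together mostly enter the same cells anyway. The same curve suggests that doubling to 8 µg would add only about ten percentage points.

I would report dose-dependent inhibition of JIP3 co-precipitation with TrkB, by 40% at 1 µg and 80% at 4 µg relative to the EGFP-only control. Of the doses tested, 4 µg is the one to use for strong inhibition in further pull-downs, recognising that about a fifth of the binding remains. The 1 µg dose is useful if an intermediate effect is wanted.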